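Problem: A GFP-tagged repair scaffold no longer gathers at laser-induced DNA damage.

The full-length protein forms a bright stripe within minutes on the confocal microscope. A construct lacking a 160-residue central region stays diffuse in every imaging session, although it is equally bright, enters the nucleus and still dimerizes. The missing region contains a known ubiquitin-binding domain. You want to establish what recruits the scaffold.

Interpretation: For now, record only that this construct is not recruited. A large excision can inactivate a targeting element beside it while leaving that element's sequence intact. Brightness, nuclear entry and dimerization do not test this possibility.

Action: Make consecutive deletions of 10 to 25 residues through the central region and both adjoining stretches, skipping nothing. Also shorten the same isoform from each end to find the smallest piece that reaches the stripe, checking that each piece enters the nucleus. Score stripe enrichment as (mutant − GFP alone)/(full length − GFP alone), with replicates and controls from the same session.

A disabling deletion inside the domain supports its involvement. If only an adjoining deletion blocks recruitment, and a fragment carrying that stretch is recruited without the domain, assign targeting to the adjoining stretch.

Refill each disabling gap with equally long scrambled or unrelated sequences, especially between domains. Restored recruitment suggests a spacer, while continued failure suggests that the sequence matters. Assay repair separately, since its requirements may differ. Consider ubiquitin or other recruiters only after the two maps agree.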